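Read quickly that a plant hormone receptor was "reprogrammed" for a new chemical, and you would think it now ignores the hormone. It doesn't. Its binding pocket probably keeps some of the old affinity, so a high dose of hormone weakly trips the new switch as well as the natural one.

The general point is that insensitivity has a range. What looks silent under gentle stimulation may speak up when you push. Let's try that elsewhere.

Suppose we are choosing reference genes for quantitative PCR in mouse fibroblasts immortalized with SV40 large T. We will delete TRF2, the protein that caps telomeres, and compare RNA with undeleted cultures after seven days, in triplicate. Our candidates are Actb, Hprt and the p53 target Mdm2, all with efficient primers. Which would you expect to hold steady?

Some of you will pass all three, since large T inhibits p53. But you are carrying a block that suffices in quiet conditions into extreme ones, where its remainder gets amplified. Large T corresponds to the altered pocket, and a week of damage at many chromosome ends to the high dose. It probably activates enough p53 for transcription. Divide by a rising Mdm2, and every other gene reads too low. Nor can we just reduce the dose, because the damage is our subject.

Remember, then, that these cells are not p53-null. Predict that p53 targets go up and the cells stop multiplying. Mdm2 should rise, by an uncertain amount, so strike it off and validate the other two. Then measure it as a response gene, alongside Cdkn1a and Gdf15, and look at all three before you explain any finding by saying p53 was inactive.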